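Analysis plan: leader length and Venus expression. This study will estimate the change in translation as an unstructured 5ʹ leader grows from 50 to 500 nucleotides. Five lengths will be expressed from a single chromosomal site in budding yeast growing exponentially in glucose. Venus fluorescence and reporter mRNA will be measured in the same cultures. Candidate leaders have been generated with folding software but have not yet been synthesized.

We will reject any candidate containing the cytosine-rich motifs reported to inhibit yeast initiation, whether in spacers, fixed ends or junctions. Selection for low folding alone can enrich these motifs. Their number then tracks length so closely that regression cannot reliably separate the two effects.

Accepted leaders must also share their first 45 nucleotides and start codon context, since changing the cap end may alter recruitment. They must lack upstream start codons and remain almost wholly unpaired in a partition function calculation on the full transcript. Base composition and adenine-rich tracts will be reported for each length.

Controls will comprise a separately designed leader of matched length and a leader with a stable 20-base-pair stem far from the cap, which should strongly inhibit initiation that requires scanning.

After verifying transcript starts, we will calculate fluorescence per mRNA relative to the shortest construct. We provisionally expect about a halving, although this benchmark may not hold across reporters. A much steeper decline, a plateau or a rebound will trigger a motif search and replacement of suspect segments at unchanged length.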